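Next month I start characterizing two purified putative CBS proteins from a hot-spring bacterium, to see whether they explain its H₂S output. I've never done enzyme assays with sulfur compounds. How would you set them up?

I'd start by measuring H₂S release in sealed vials at the organism's growth temperature.

- Use 50 mM phosphate at pH 7.5, 50 µM PLP and 1 to 10 µg of enzyme per 200 µL.
- Compare fresh 10 mM cysteine, 10 mM homocysteine and both together, sampling over 5 to 20 minutes.
- Chill, inject zinc acetate, develop methylene blue and read at 670 nm. Take fresh sulfide standards through the same procedure, in a fume hood.
- Always run enzyme-free blanks, because hot cysteine and PLP release H₂S themselves. Omit DTT, which interferes.
- Test fresh O-acetylserine plus sulfide too, following sulfide loss, since many putative CBS proteins are cysteine synthases (CysK or CysM) that consume it.

Lead acetate paper makes a quick first screen. To see whether the proteins explain the output, compare rates in both directions at physiological substrate levels with cell extracts, ideally followed by knockouts. If they mainly consume sulfide, deleting them may raise H₂S, and you'd need to look for another producer.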